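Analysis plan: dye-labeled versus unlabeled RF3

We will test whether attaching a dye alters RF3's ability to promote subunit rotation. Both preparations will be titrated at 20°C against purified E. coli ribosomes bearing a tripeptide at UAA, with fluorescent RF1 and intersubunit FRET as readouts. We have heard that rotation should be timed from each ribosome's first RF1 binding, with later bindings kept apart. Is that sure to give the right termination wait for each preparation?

Yes. In this system it directly measures the interval we want, including a delay of about 30 s that rebindings lack and peptide release does not explain. Pooling events could make a different share of first bindings look like a dye effect.

We will start with peptidyl-tRNA complexes, leave out ribosome recycling factor, and classify every event as a first binding or a rebinding. Both preparations will be run at a closely matched 20°C, because ten degrees of warming cuts the delay nearly fortyfold.

For each preparation, mean first waits across 0 to 200 nM RF3 will be fitted to:

τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3])

Here 1/ka is the extra delay, K is the RF3 dissociation constant, and k0 and k3 are the rotation rates without and with bound RF3. We will fix k3 from direct observation of labeled RF3 when extracting ka. Rebindings will be fitted without 1/ka, allowing K and k3 to differ between preparations.

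The delay dominates the first-binding plateau and could conceal slower RF3 action. We will therefore report termination waits from first bindings and judge the dye chiefly by the rebinding curves.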